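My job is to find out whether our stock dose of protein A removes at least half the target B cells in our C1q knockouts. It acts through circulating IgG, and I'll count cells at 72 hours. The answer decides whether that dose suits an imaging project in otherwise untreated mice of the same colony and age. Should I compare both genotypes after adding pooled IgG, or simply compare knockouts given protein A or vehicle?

A mutant may have lost more than its name says, which matters whenever I assign its behaviour to one function. In leaves, mutations meant to deafen the defence enzyme ThsA to its signal can switch it on, possibly because the sensor is also a brake. Our mice probably have altered antibodies as well as no C1q, so weak depletion could be wrongly blamed on complement. To make that attribution, I'd need both genotypes on the same IgG.

But I'm attributing nothing. The imaging mice will carry this colony's antibodies, and a dose that falls short is unsuitable whatever the reason. Added IgG could even pass a dose that would later fail.

I'll compare protein A with vehicle in unsupplemented knockouts, see whether the confidence interval for depletion lies above one half, and record the result as this strain's response to this dose.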